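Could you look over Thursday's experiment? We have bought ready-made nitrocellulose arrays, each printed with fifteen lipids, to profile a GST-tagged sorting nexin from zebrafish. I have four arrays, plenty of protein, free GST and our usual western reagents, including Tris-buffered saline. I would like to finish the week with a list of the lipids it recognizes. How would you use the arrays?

The usual routine is to block for an hour and then add protein, but that order can fade or erase real spots. The suspected reason is that bulky blocking proteins settle over the small lipid head groups before your nexin arrives.

Instead, make fresh 3% BSA in PBS with 0.1% Tween 20, stir in the nexin at 1–5 µg/mL, and lay a dry array straight into it. The nexin can then compete for lipid while the excess BSA coats the sheet. Rock for 1.5 hours at room temperature.

Support for this comes from a few protein–lipid pairs on PVDF, and it is untested for commercial arrays, nitrocellulose and Tris. I would therefore pre-block a second array and give it the same buffer, protein concentration and binding time. Use the remaining two for free GST, one in each order.

Wash all four, probe with anti-GST and an HRP secondary, and capture them in one unsaturated exposure. Verify any nexin-specific spots with liposomes, since either order can produce false positives.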